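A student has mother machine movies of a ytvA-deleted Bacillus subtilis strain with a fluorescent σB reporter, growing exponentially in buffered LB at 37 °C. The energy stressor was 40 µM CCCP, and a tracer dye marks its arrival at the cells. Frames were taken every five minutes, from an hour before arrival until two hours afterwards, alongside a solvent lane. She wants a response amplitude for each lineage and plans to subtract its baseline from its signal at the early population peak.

A lineage's fluorescence can be written as F(t) = B + A·g(t) + noise, where B is baseline, A is amplitude, and g is the response shape scaled to a maximum of one. It follows that F − B estimates A when g is near one.

An early reading fails when g rises slowly. That happens with 60 µg/ml mycophenolic acid, which takes roughly 190 minutes to reach half-maximum and must be scored hours later on its sustained plateau.

These cells received CCCP, which blocks ATP production directly. At 40 µM, it gives half-maximal signal in about 20 minutes, followed by a brief peak. Two hours of five-minute frames should therefore capture the maximum, and the student's plan is right.

She should set time zero at dye arrival and estimate each B from the preceding frames. She then locates the peak of the population mean, at time p, and calculates A = F(p) − B for each lineage. The same calculation in the solvent lane gives the background change. The movies she already has are sufficient.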